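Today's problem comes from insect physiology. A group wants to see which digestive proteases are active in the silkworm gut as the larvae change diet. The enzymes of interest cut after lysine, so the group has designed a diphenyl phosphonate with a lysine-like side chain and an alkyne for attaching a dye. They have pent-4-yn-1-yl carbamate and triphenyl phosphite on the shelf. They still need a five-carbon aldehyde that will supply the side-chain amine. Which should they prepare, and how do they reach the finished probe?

Most of you would reach for Boc. But mono-Boc aminopentanal curls up and cyclises onto its own aldehyde. Add a second Boc, you say. That looks fine on paper, yet the Birum-Oleksyszyn condensation then gives 5% or less, perhaps because the Lewis acid takes one Boc off again. Phthalimide merely postpones the trouble, since hydrazine can cleave your phosphonate esters.

So carry the nitrogen as an azide, and expect about two thirds of your aldehyde to become product. This choice matters more than anything else today.

First, heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash away all inorganic azide before the material meets dichloromethane, acid or copper. Small organic azides can explode, so keep the scale small, use a shield and never distil them.

Second, oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature. You now have 5-azidopentanal.

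Third, stir it with the carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. The azide and alkyne coexist here, provided you add no reductant that could start cycloaddition. Change the phosphite and you must reconsider the conditions: the 4-acetamidophenyl ester calls for boron trifluoride etherate in acetonitrile.

Fourth, release the amine with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature. Include water to hydrolyse the iminophosphorane, then filter off the resin. Look for loss of the azide band by infrared, and for an intact alkyne and both esters by NMR and mass spectrometry.

The yield I quoted rests on few examples and covers only the condensation. Pilot the reduction too, then divide the moles you need by the product of the fractional yields.

Finally, run progress curves and jump dilution on representative proteases, and include inhibitor-pretreated gut extract. A gel band alone does not prove irreversible binding.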